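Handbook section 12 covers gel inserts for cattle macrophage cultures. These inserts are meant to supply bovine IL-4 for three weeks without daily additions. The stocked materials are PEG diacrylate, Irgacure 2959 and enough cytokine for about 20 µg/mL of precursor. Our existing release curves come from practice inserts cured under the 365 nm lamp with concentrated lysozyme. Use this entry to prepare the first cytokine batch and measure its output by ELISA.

ELISA counts only protein that escapes and remains recognisable. Curing radicals can leave almost no dilute cytokine detectable, a loss that concentrated lysozyme hides.

1. Cure protein-free 10% PEG diacrylate with 5% 3-sulfopropyl acrylate potassium salt, whose negative charge slows positively charged proteins.
2. Wash for five days to remove residues, then sterilise and rinse.
3. Only now add cytokine, so it never meets radicals. Soak in five gel volumes at 2 µg/mL for 24 hours at 37 °C.
4. Pilot release and activity at this dose, because bovine IL-4 may bind differently.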